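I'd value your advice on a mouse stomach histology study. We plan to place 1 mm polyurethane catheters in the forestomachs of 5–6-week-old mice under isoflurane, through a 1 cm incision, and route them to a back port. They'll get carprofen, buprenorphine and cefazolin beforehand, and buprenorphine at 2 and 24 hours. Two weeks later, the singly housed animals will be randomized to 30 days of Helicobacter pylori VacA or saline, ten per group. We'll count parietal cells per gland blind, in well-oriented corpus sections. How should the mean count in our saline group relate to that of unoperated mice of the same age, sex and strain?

I'm counting recognisable parietal cells along a corpus gland, so without any toxin the number would fall only if something killed them, obscured their appearance or remodelled the gland.

Could surgical pain, stress or weight loss do that? These usually settle within about a week, and the stomachs are collected 44 days after surgery. Parietal cells live for roughly two months, and brief stress or reduced feeding changes their secretion much more than their number. I would need sustained illness or real mucosal injury to expect a deficit, and one perioperative dose of carprofen is unlikely to supply either.

The catheter stays, though, and chronic irritation can cause local parietal cell loss. But it enters the squamous forestomach, which has no parietal cells. Its tip might rub a patch of corpus, yet shifting the mean would take widespread injury or sampling concentrated on that patch. Saline at ordinary volumes should not cause atrophy either.

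I therefore expect the saline group's mean to be about the same as that of matched unoperated mice, within normal variation between animals. I would sample the same corpus region in each, since counts vary with position, and note where the catheter tip lies at necropsy.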